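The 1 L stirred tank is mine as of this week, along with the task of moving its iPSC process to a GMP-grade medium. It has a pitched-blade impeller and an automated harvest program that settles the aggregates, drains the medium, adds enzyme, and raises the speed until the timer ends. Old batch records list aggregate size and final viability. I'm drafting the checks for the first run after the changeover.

The customary check is to match aggregate size and viability to earlier batches, but both can look fine when half the cells vanish during harvest. A cell torn apart in the tank registers as neither live nor dead.

I'll therefore draw a well-mixed sample before the program starts settling. Its pellet gets the same enzyme for the same time in a warm tube, with occasional flicks and one final trituration. Triplicate counts, corrected for concentration and multiplied by the tank's remaining volume, tell me what was there. The harvested total divided by that number is my recovery, and repeated runs in the old medium will set the limit.

If recovery drops, I'll be tempted to shorten the timer. Yet a good yield from the tube would show that the cells tolerate that much enzyme, pointing instead to fast stirring at low volume. Medium-dependent shear sensitivity is only a working explanation, and I don't know how strongly it applies to this impeller, so I'd compare lower speeds. I'll sign off after three successive tank passages with stable recovery, growth, and morphology.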